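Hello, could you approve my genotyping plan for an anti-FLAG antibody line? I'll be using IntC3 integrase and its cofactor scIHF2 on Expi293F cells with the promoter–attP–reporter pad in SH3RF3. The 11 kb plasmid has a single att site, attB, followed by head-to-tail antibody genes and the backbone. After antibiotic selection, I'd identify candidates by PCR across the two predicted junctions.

Screening for attB junctions is standard, and its blind spot is entry through attL. At this Expi293F pad, IntC3 and scIHF2 give mostly whole-plasmid attL insertions among selected, targeted clones when a similar antibody donor carries both sites. Yours offers attB alone, so that cannot occur.

Open your map at attB, giving promoter, antibody genes, backbone, reporter, since the whole circle still goes in. Amplify from promoter to first gene and from backbone to reporter, with parental DNA as the negative control. Go ahead with your screen as planned.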